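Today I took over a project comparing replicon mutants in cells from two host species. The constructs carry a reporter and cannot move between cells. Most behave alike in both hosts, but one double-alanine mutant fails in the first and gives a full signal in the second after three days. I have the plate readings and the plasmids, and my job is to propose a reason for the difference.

Any mechanism I suggest depends on the second host actually replicating the mutant, and nobody has shown that. A sloppy polymerase can regenerate wildtype, which could take over in three days without spreading. More plate readings might just reproduce that selection.

So my first job is sequencing RNA from the permissive cells. I will sample from 4 to 72 hours, remove DNA, and run RT-PCR across the site, with input transcript and a reaction lacking reverse transcriptase as controls. I need RNA levels well above the polymerase-dead control, or residual input could fool me.

At each substituted base, I will track wildtype peak height over summed peak heights, remembering that a share below a tenth to a fifth may be invisible. A rise would mean that both hosts penalize the substitutions and that the reporter values cannot represent mutant fitness. I would then repeat from a reisolated, verified clone to address contamination.

I do not know how common this is. If the entire replicon stays unchanged and keeps pace with wildtype early on, I can start considering host biology.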